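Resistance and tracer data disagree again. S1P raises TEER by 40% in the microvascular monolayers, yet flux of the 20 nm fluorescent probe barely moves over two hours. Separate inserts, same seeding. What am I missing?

Both results are probably right, because they measure different things. TEER follows small ions through junctions across the whole monolayer, while a 20 nm probe crosses mainly through rare gaps or vesicles. S1P can tighten the first route with little effect on the others, especially in an already good barrier. If your probe is a streptavidin quantum dot, even high flux need not mean leaky junctions, since these appear to cross through the bodies of cultured endothelial cells. In that case, image for diffuse signal beneath the cells and test the junctions with a labelled protein instead.

Three other causes are worth checking, in this order:

- The response may be brief. S1P often peaks within 10 to 30 minutes and then fades, so a two-hour total dilutes it. Follow TEER throughout and sample flux every 15 to 20 minutes.
- The flux may be at a floor set by detection limits or edge leaks. Compare the signal with medium alone and coated blanks, and stain the whole membrane for bare patches.
- The inserts may be treated differently. Medium changes disturb barriers, and serum contains S1P. Equilibrate both sets in the same low-serum medium and match the fatty-acid-free BSA vehicle.

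The quickest test is to measure TEER and flux in the same inserts, adding a small tracer of another colour alongside your probe. If its flux falls while the probe's does not, the two are probably taking different routes.

If your real question is protection against macromolecular leak, give 0.5 to 1 µM S1P before challenging with about 1 U/mL thrombin, so there is a leak to prevent.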